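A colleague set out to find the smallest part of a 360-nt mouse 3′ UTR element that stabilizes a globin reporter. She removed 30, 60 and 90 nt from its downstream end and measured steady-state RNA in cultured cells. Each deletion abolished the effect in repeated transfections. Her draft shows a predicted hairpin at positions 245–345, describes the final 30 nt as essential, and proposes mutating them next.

That conclusion could overstate the element's length by more than 100 nt and send mutagenesis to irrelevant bases. Every deletion leaves an incomplete hairpin, which might disable an otherwise sufficient core, so their agreement proves little. She should eliminate the hairpin with constructs ending at 240, 233 and 226, then continue inward until removing another whole domain also gives only failures. The shortest construct that reproducibly stabilizes the reporter defines the boundary, despite any longer inactive ones. Recovery is not assured, and without it she can keep her boundary.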